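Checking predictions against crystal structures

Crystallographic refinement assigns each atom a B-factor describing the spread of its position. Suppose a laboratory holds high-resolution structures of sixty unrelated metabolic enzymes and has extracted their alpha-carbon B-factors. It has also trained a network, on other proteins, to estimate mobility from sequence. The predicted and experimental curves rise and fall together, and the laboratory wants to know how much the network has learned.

Require the network to outperform a rule that knows only predicted secondary structure. Loops tend to have higher B-factors than helices and strands, so recognizing them is enough to produce matching curves. Removing disordered residues leaves this effect in place, because many loops are ordered.

Run PSIPRED on each sequence and convert helix, strand and coil to 1, 2 and 3. Do not take these assignments from the crystals, which the network never saw. Within each chain, calculate Spearman's ρ against the B-factors for both network and rule, giving ties their mean rank. Then form d = ρ(network) − ρ(rule). Report both median correlations, the median d and a Wilcoxon signed-rank test of d. A higher median without a significant paired advantage does not demonstrate extra skill.

Score a structure-based simulator identically to see what is attainable. The rough upper reference of 0.7 for small NMR structures should not be assumed here, since B-factors also reflect lattice contacts, static disorder and refinement choices.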